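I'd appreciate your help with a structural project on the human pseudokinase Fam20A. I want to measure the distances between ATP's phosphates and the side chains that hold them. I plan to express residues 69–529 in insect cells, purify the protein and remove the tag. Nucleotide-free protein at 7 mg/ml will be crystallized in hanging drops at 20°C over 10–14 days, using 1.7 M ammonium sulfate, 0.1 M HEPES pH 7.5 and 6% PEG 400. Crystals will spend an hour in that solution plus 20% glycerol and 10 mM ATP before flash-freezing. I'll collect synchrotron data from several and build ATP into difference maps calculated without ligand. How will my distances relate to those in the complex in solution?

Protein crystals are roughly half solvent, so ATP can diffuse through an ordinary crystal well within an hour, and 10 mM is a generous concentration for filling a nucleotide site. Maps calculated without ligand will then show where the phosphates sit, and their electron-rich phosphorus atoms help fix the orientation.

Could the lattice force ATP into a false pose? That would require binding to depend on a substantial movement that packing blocks, and a second pose to be stable enough to give clear density. Fam20A has a disulfide-stabilised kinase fold whose pocket should be largely preformed, and side chains can still adjust within a crystal. When packing does obstruct binding, the usual outcome is weak density or cracked crystals. A well-ordered but wrong orientation is unlikely, so I would trust a clearly defined pose even if it differs from that in active kinases.

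Your distances should match those of the predominant complex in solution to within coordinate error, roughly 0.2 to 0.4 Å at moderate resolution, which is enough to identify the side chains holding each phosphate.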